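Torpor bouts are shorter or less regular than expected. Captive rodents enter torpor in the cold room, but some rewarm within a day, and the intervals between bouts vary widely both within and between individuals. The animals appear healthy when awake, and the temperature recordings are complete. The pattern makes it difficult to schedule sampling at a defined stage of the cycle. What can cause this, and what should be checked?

Most likely the animals are still settling into hibernation, since short, irregular test bouts are normal early on. Plot bout length against bout number for each animal. If bouts are lengthening, wait two or three weeks.

Next, align the traces by clock time. Simultaneous arousals suggest disturbance from doors, lights or compressor vibration, so restrict entry and cushion the racks. Log temperature at cage level too, aiming for a steady 4 to 6 °C, because warmth or near-freezing conditions shorten bouts.

Persistently short bouts in particular animals suggest inadequate preparation, so review body mass, nesting material and short-day exposure. Syrian hamsters induced by food restriction may cycle poorly if they start above about 140 g or have had less than three weeks of cold beforehand. In daily torpor species, such as Djungarian hamsters, bouts under a day are normal.

Some variation will remain, so time sampling from each animal's own torpor entry, after three consistent bouts.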